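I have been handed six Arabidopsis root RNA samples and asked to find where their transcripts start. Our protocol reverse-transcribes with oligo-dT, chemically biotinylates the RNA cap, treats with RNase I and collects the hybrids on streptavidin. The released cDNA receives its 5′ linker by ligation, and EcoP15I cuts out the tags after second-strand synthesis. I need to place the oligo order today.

Does the oligo-dT primer need anything on its 5′ end? I remember that it does in tag libraries made by template switching. There, an unmodified primer can give byproducts containing its own sequence, possibly because the enzyme copies it and then jumps onto the switching oligo. Putting 5′ biotin-TEG on both oligos suppresses them, although the evidence is only qualitative. The extra biotin is tolerable because PCR from the switching oligo's unique handle still selects 5′ ends.

My linker goes on by ligation, however. There is no switching oligo in the tube, so that route to a false tag is absent. Also, the beads are what select my 5′ ends. A biotinylated primer would let incomplete cDNAs bind whether or not they had reached the cap, and they could then receive linkers and appear as false start sites.

I will order the ordinary, unmodified primer and follow the protocol as written. After sequencing, I will trim the linkers, map the tags and cluster their 5′ positions by strand to locate the start sites.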